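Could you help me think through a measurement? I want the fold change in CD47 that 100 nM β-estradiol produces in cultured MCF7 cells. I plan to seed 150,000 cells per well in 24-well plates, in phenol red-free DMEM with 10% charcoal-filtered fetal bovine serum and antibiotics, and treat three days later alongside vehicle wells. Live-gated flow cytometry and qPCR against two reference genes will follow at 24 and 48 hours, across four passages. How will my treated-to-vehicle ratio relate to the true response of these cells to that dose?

My first thought is whether the serum could set CD47 high enough to hide a response. Serum factors may influence the baseline, but both arms share them, so the main concern is leftover estrogen. To compress the ratio substantially, it would have to activate a good share of the receptors in the vehicle wells. Charcoal treatment and dilution to 10% usually leave roughly picomolar estradiol or less, phenol red is absent, and three days allows most earlier stimulation to fade. I would expect little compression, while 100 nM will saturate the receptor.

I also wonder about crowding, since roughly 80,000 cells per square centimetre could approach confluence by harvest. However, MCF7 cells grow slowly without estrogen and remain responsive when fairly dense. The arms start alike, and their cell numbers should diverge only modestly within 48 hours.

I therefore expect your ratio to be a fair estimate of the true response to that dose, in this medium and at those times. I would match the solvent, harvest both arms identically and subtract background fluorescence before taking ratios. Flow reports surface protein and qPCR reports transcript, so their fold changes can differ in size and timing without either being wrong.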